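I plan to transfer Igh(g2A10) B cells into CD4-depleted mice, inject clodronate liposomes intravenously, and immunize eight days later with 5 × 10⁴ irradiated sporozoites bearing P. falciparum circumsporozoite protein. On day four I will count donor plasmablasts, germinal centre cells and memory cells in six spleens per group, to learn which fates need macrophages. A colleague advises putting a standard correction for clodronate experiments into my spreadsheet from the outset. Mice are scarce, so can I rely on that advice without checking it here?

No, you need the check, and its first stage uses spleens you are already collecting.

The correction divides donor counts by total B cells. In the system you describe, clodronate can leave far fewer splenic B cells despite the eight-day wait. Raw counts then suggest that every fate is impaired, although only plasmablasts fall detectably further than B cells overall. Results differ between labs, however, so your own totals must decide the analysis.

1. Give the control group empty liposomes on the same schedule.
2. Add counting beads to a known fraction of each spleen suspension and calculate total lymphocytes and B cells. Report these separately from the donor response. If totals are similar between treatments, use absolute donor counts.
3. If totals are lower, add three or four unimmunized recipients per treatment, with the same timing and enough donor cells to count reliably. Similar donor frequencies among B cells in these groups support the correction. If their absolute donor counts are unaffected by clodronate, stay with absolute counts.
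4. To make the correction, calculate 100 × donor subset count ÷ total B cell count within each spleen.
5. Also express each subset as a percentage of all donor cells. An even loss preserves that composition, while a selective defect shifts it.

The extra mice are worth their cost because it is unproven that donor cells decline along with the pool regardless of priming. If the smaller pool reflects failed recruitment after immunization, dividing by it could conceal a real defect. A remaining plasmablast deficit may reflect a need for macrophages or another action of clodronate, and unchanged germinal centre and memory values this early, without CD4 help, don't prove those responses intact.

Put beads in the first harvest, and commit the extra mice if the B cell totals come back low.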